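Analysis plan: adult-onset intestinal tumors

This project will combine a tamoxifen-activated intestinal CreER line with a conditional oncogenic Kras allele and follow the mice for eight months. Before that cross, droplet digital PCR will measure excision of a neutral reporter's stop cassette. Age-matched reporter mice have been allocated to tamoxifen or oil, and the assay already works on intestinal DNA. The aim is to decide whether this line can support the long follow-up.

Tissue selection. We will sample intestine, any reported sites of stray activity, and organs susceptible to oncogenic Kras, including lung, pancreas, oral mucosa, marrow and thymus. Both arms will supply every tissue, and oil controls will be housed separately.

Intestinal DNA alone could wrongly clear the line, since rare, permanent recombination elsewhere can seed a growth that ends the experiment. Pax8rtTA;TetOCre illustrates the hazard: its oviduct control is tight, but drug-independent activity in thymic epithelium becomes deadly when RB family function is removed. We do not know whether our driver has a comparable site.

Measurement. Susceptible populations will be sorted before DNA extraction so that abundant neighbors cannot dilute them. Thymic epithelium and thymocytes, for instance, will be assayed separately. The recombined fraction equals excised copies divided by the sum of excised and intact copies. Each tissue will be judged independently, with excision in oil controls above Cre-negative background counted as leak.

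Decision. Excision in a susceptible organ will trigger a Kras pilot with and without tamoxifen. We will compare health, organ weights and histology with Cre-negative littermates through eight months. Limiting disease outside the intestine will require shorter follow-up or another driver.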